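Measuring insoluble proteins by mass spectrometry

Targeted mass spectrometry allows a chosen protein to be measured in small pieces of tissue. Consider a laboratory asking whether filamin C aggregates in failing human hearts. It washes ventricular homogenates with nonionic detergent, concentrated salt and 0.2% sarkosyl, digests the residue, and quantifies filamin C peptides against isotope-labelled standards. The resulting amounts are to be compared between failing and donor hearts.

Filamin C binds actin as part of its normal job. Because these washes can leave actin behind, the digest may be dominated by functional filamin, which yields the same peptides as aggregated filamin. Losing some of the bound pool could lower the measurement even as scarce aggregates increase. Isotope standards cannot correct this.

The separation must happen before digestion. Extract pilot tissue in the cold with Triton, dense sucrose, high salt with DNase, and finally 0.5% sarkosyl, keeping the pellet throughout. Accept the procedure only when actin falls to background and a known aggregate remains. Strengthen the washes if actin persists, and soften them if the aggregate is lost. Aggregate recovery alone is insufficient, since mild washing also achieves it.

Measure the homogenate and both kinds of pellet from each heart, and base the aggregation comparison on the stringent pellet, recognizing that it loses some true aggregates. How often the two pellets disagree is poorly established. If only the original digests exist, report a decrease as possible loss of cytoskeleton-bound filamin, with aggregation unresolved and possibly increased.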